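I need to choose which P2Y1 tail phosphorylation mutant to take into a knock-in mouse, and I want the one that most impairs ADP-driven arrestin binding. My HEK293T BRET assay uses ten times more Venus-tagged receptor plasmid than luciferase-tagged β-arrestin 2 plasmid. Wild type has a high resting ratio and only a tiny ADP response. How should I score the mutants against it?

Most people would normalize to wild type, but that response is probably masked. Excess P2Y1 recruits arrestin spontaneously, leaving ADP little to add, so an impaired mutant could even look better.

First hold arrestin at 100 ng per six-well transfection and titrate receptor from 1,000 down to 1 ng, balancing with empty vector. Compare 10 µM ADP and 1–10 µM of the inverse agonist MRS2500 with vehicle. A drop with MRS2500 and little ADP response means too much receptor. Choose the largest reproducible ADP rise, titrate each mutant too, and compare at matched surface expression.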